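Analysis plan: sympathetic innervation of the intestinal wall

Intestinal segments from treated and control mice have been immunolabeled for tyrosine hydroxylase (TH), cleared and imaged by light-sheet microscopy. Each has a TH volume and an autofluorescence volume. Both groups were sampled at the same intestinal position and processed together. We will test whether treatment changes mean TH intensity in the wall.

Wall integrity will be established before any measurement. Outer muscle can peel off with the myenteric plexus while the specimen looks whole by eye and nearly so in micrographs. An outline that merely avoids tears could therefore record damage as reduced innervation.

An analyst blinded to group will proceed as follows.

1. Build 3D surfaces of each entire segment from both channels, and rotate them to find steps where muscle ends and submucosa is exposed.
2. Retain only wall with complete myenteric and submucosal plexuses, resolving doubts in slices. Keep intact but weakly stained wall, and reject segments with no intact wall.
3. With TH displayed, remove bundles that run in from the mesentery. These inflate the mean and can survive outlining on autofluorescence. Identify them by course, since a brightness cutoff could erase plexus.
4. Exclude lumen and mucosa, mask the original TH channel, and divide summed intensity by mask volume.

We will recheck masks in 3D and compare excluded fractions between groups. Neither bias has been quantified, so we will report trimmed and untrimmed values.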